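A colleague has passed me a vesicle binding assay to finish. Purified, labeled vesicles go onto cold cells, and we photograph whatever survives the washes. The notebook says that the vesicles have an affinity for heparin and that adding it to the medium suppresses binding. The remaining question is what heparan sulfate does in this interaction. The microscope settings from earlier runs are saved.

My first instinct is to remove heparan sulfate and watch the signal fade. But heparin is a more heavily sulfated, more promiscuous molecule, and the native chains could actually be keeping vesicles away. Fibroblast vesicles can bind fibroblasts about two to two and a half times as well once either side is stripped. Charge repulsion or covered binding sites might explain that, though neither is proven.

So I cannot trust the saved settings. If controls already fill the detector's range, a real increase could look like almost nothing. I will tune on a digested sample and make sure readings stay proportional between 0.1 and 5 times control.

I need separate heparinase digestions of cells and vesicles, a mock for each, proof of removal, and equal particle inputs after cleanup. A ligand known to need heparan sulfate should lose binding whichever way the vesicles go. I will average the log ratios of digested to mock fluorescence per nucleus across independent runs, then exponentiate.

Reports from other groups point both ways, so I will write the conclusion only after measuring this pairing.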